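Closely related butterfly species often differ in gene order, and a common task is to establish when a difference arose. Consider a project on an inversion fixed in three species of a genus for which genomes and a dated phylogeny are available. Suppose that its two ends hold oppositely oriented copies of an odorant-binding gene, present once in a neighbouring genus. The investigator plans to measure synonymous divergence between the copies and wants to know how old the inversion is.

Divergence between copies measures time since duplication. In Drosophila, an inversion can break between copies that arose earlier, and their divergence then overstates its age. A single outgroup copy gives no protection, since the duplication can postdate the outgroup's split. The evidence for this gap is one fly gene pair's synonymous divergence. Whether butterflies behave likewise is unsettled, so allow for both an earlier duplication and one created with the inversion.

Begin with the phylogeny. The inversion normally lies between the common ancestor of the three carriers and their separation from the closest species lacking it. These limits are as reliable as the species dates.

Next, confirm with a gene family tree that both copies are co-orthologs of the outgroup gene. Calculate T = K/(2r), where K is synonymous divergence and r is a neutral rate appropriate to butterflies. Adjacent orthologs of both copies in the closest noncarrier show that duplication came first, whereas one copy is uninformative.

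Report the phylogenetic interval as the inversion's age. Accept T as a working estimate when it falls inside, and present a clearly older T separately as the date of duplication.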